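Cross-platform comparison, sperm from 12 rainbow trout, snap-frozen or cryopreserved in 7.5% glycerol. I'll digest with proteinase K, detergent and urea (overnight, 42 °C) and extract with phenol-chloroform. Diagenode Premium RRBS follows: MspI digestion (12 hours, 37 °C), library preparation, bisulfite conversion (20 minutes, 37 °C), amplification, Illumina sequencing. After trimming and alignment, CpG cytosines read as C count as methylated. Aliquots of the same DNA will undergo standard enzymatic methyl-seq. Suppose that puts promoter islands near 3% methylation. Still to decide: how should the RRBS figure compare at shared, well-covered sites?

The platforms should agree only if bisulfite converts nearly every unmethylated cytosine, since any that escape are scored as methylated. A failure rate of just 2% would lift a true 3% to about 5%, and the step as written will do far worse. Conversion needs single-stranded DNA and normally takes hours at 50–65 °C, or shorter times at higher temperatures. Twenty minutes at 37 °C should leave most cytosines unconverted. Even 50% conversion would make these islands read about 52%.

Both storage groups share the error, but enzymatic methyl-seq has its own conversion chemistry, so nothing cancels between platforms, and deeper coverage won't help. I need to use the kit's full denaturation and conversion programme, then confirm about 99% conversion or better from an unmethylated spike-in and non-CpG cytosines.

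As written, RRBS will read far above 3%, probably above 50% as a rough estimate, with the excess reflecting failed conversion. I should expect a figure near 3% only after correcting that step.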